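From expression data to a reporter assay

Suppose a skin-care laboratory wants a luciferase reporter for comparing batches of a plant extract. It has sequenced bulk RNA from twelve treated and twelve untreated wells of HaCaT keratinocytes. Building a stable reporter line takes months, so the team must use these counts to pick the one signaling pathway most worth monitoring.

Uniform wells can send the team after the wrong pathway. At low dispersion, abundant responsive genes acquire outsized signal-to-noise scores, and gene-set enrichment analysis (GSEA) with sample shuffling mistakes their presence for pathway enrichment. Estimate dispersion with edgeR and graph scores against mean count first. Retain shuffling if dispersions generally exceed 0.1 and the spread is level. If scores keep fanning out above a few tens of reads, rank every expressed gene by signed score and run classic, unweighted preranked GSEA. Correlated genes can mislead that test too, so corroborate the winner with camera before cloning.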